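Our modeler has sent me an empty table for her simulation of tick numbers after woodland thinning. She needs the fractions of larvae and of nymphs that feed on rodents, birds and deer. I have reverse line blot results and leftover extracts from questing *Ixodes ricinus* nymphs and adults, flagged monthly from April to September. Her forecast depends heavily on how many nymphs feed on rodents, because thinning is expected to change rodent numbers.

The quick way would be to fill her larval column from my nymphs and her nymphal column from my adults. Only the first half works. Larval host DNA can persist in midgut cells through two molts and may be detected in adults about as often as nymphal host DNA. Assays often miss meals, so even a lone host may be the older one. If rodents mainly feed larvae, I would exaggerate the very input her forecast depends on. Here is my plan.

1. I will assay each extract in triplicate, because aliquots can miss scarce template.
2. I will estimate larval hosts from questing nymphs, which have fed once.
3. I will label adult detections "larval or nymphal meal, stage unresolved," regardless of signal strength or expected preference.
4. I will keep two-host adults as potentially two real meals if negative controls are clean and cross-hybridization is excluded. More than two hosts per adult, or one per nymph, needs investigating for contamination or interrupted feeding.
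5. For each stage, I will divide each host's detections by all host detections, counting each host once per tick. These are shares of detected meals, and I will not adjust them for blood DNA content.
6. I will compare detection rates and shares across months, remembering that host DNA can fade unevenly without feeding having changed.
7. I will calculate nymphal shares as approximately (A − fL)/(1 − f), where A is the share in adults, L the share in questing nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. I will vary f widely and exclude values giving negative shares.

She should run that whole range and keep only forecasts that hold throughout. I cannot borrow a value for f, because laboratory evidence is slight and conflicting, and carryover may differ here. Collecting nymphs from local animals will let me check.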